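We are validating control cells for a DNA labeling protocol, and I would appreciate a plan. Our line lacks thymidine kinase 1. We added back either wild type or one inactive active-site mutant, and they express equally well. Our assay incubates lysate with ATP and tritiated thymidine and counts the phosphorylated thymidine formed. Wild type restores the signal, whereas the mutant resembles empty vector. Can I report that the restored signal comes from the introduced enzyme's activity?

Yes. Subtract the empty-vector background, confirm that product accumulates linearly, and report rates per milligram of protein.

A lone inactive mutant misleads when the outcome might depend on a kinase's shape or partners, since a substitution can disrupt those too. Then you would compare several substitutions with measured ATP affinities. Experience with that problem is mixed, so check for it if you later study a broader cellular phenotype. Your present assay counts the reaction product, which requires catalysis to form. A second mutant would not change the interpretation.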